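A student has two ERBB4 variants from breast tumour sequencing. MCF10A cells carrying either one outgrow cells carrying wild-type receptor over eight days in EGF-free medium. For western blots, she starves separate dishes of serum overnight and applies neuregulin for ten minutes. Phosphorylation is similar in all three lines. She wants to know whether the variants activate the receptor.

**1. Do her blots exclude activation?**

No. Activating variants can look ordinary after one night's starvation and a ligand pulse.

**2. Which cultures should she blot instead?**

She should copy her growth conditions, lysing after eight days without EGF in otherwise complete medium containing 10% serum. Each line is grown both with and without 50 ng/mL neuregulin-1β throughout.

**3. How should she judge the outcome?**

A variant is activating if its phospho/total ERBB4 ratio repeatedly exceeds wild type's in matching medium. A negative counts only if a known activator run alongside, such as S303F, stands out.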